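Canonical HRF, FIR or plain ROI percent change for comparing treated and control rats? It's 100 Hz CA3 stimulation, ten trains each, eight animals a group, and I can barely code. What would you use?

I'd use ROI percent change. It needs almost no coding and assumes little about response shape. The canonical human HRF is too slow for rats, and 100 Hz CA3 stimulation can produce prolonged responses, so a treatment that changes duration could appear to change amplitude.

1. Realign the images and register them to a rat template using the SPM or FSL menus. Define ROIs anatomically, blind to treatment, avoiding the electrode artefact. Choose one primary region, such as dorsal hippocampus, and two or three secondary ones.

2. Export each ROI's mean time course with MarsBaR or the one-line FSL command fslmeants. Everything after that can be done in a spreadsheet.

3. Express each train's response as percent change from the preceding 10 seconds. Check that the signal has recovered by then, and use the baseline before the first train if it hasn't.

4. Take the mean over a fixed window, for example from 2 seconds after onset to 10 seconds after the train ends. Choose it before comparing groups. A window mean is less sensitive to noise than the peak.

5. Average the stable late trains, usually five to ten if they are a minute apart, to give one value per rat, then run Welch's t-test in JASP or Prism. Your sample size is the number of rats, not trains. Report the difference with its confidence interval, and apply Holm correction to the secondary regions. Examine the first train separately.

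Before averaging, look at every rat's full hippocampal trace, blind to treatment. A prolonged first response followed by stunted ones suggests an afterdischarge, though confirmation needs a recording. Such rats can respond differently even to late trains, so having more in one group can mimic a treatment effect. If both patterns occur, label each rat prolonged or brief and use that label for every region. Compare treatments within each class that has enough rats. Report the counts and the comparison using all rats too, since treatment could itself change the class.

FIR is worthwhile if responses overlap or their timing is your main question, although with well-spaced trains your averaged curves show much the same thing. For maps of where the groups differ, add a GLM with a rat HRF. Whichever you use, eight per group reliably detects only large effects, around 1.5 standard deviations and larger still after splitting, so interpret a null result cautiously.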